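The thread through today's reading is that taking more of a sample also means taking more of whatever obstructs its measurement.

Chemists collect seawater surfactants on two kinds of cartridge, and pooling the extracts looks like a way to boost a dye assay. Instead, the negatively charged molecules conceal the positively charged ones, probably by binding them before the dye can.

Protein digestion shows something similar. Loading more blood plasma, with protease in proportion, lowers the fraction of bonds cut. The protein seems guilty, but dialysing away small solutes abolishes the trend. Which solutes matter is unknown.

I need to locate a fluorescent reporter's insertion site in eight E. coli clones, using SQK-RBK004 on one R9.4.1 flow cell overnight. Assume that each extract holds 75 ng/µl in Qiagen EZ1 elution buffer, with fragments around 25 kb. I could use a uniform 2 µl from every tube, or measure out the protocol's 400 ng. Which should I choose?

The second option buys its extra target with extra accompanying liquid, just as pooling and heavy loading do. My susceptible step is the transposase reaction, and my counterpart to the interfering solutes is 5.3 µl of buffer. I might get fewer junction reads and leave insertions unmapped.

I shouldn't need anything like dialysis, because I can reduce the extract while keeping the enzyme constant. The specific warning, thinly documented, is that EZ1 eluate inhibits rapid barcoding once it exceeds 2 µl, possibly because it contains sodium azide. I'll take the uniform 2 µl and add 5.5 µl of water. That supplies 150 ng, and about 125 ng can be enough to close a whole chromosome. I'll then check each barcode for reads spanning both junctions.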